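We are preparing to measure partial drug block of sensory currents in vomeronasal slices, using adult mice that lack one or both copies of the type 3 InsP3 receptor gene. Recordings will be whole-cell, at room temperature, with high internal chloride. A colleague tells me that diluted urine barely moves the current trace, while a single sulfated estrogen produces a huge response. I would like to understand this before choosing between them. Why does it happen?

Your colleague is right about the effect, but I cannot give you its reason, which is still a puzzle. At −70 mV, 1:100 urine evokes about 3 pA. In apical neurons that respond, 10 nM 17β-estradiol 3,17-disulfate (E1050) evokes several hundred, around 200 times as much. Losing 20% therefore means under 1 pA with urine and tens of picoamperes with the steroid.

You can use that difference without explaining it. Begin with drug-free recordings from apical cells, applying vehicle and then about five E1050 pulses. Pulses of 5 s at 4 min intervals are a sensible guess to refine. See how often you find a responder, as they could be less common than cells that answer urine, and whether the amplitude holds.

For independent, drift-free responses, multiply the trial-to-trial coefficient of variation by √(2/n), where n is pulses per condition. Aim below about 0.07 to resolve a 20% block. If you reach that, go ahead with E1050, calculate 1 − I(drug)/I(control) separately for each neuron, and confirm recovery on washout.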